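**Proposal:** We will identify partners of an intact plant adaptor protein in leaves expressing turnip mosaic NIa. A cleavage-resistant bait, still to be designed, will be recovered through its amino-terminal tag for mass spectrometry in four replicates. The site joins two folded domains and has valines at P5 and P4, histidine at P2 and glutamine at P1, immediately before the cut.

**Review:** Everything here depends on a lightly modified component being entirely insensitive. Such components often remain partly responsive, particularly under prolonged challenge. Fibroblasts in which large T protein inhibits the damage regulator p53 still induce its target genes after severe damage, probably because inhibition is incomplete.

Your bait faces a comparable challenge from continuously expressed protease. If some is cut, the beads will collect the tagged fragment, and its partners will be credited to the intact protein.

Please don't rely on the conventional P1 alanine alone. With valine at P5, that mutant can remain cleavable, probably one residue upstream, where this valine becomes P4 and the alanine follows the cut. Specify alanines at both P2 and P1, and examine the result for other shifted sites. Because this design has support from only one substrate, add a pilot with tags at both ends, comparing wild type and both mutants under active and inactive protease. Start the pull-downs once neither tag reveals cleavage fragments.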